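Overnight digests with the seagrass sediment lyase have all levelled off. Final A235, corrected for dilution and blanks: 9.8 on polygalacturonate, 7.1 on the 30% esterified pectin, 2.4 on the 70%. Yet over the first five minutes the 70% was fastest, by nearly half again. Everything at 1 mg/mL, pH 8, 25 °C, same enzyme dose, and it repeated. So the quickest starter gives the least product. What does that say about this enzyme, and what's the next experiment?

My best bet is a pectate lyase that needs unesterified stretches to cut. Initial rate reflects how good the best sites are, whereas the plateau counts the usable ones. Taking 4,600 per M per cm and a 1 cm path, you have about 2.1, 1.5 and 0.5 mM product, roughly tracking the unesterified fraction.

The fast start could mean the 70% pectin has shorter chains, which some lyases cut faster. Or it may have its free carboxyls in blocks, while the other substrates are slowed by calcium aggregation, calcium depletion or substrate inhibition. A real preference for scarce, partly methylated sites is also possible.

1. First, split each finished digest and add fresh enzyme to one half and fresh substrate to the other. A rise only with substrate confirms site exhaustion. A rise with enzyme suggests inactivation, and neither suggests product inhibition or changed conditions, so check the pH.
2. Next comes the key experiment. Saponify the 70% pectin on ice at pH 12 for a few hours, neutralise, dialyse and digest alongside untreated material. Keeping it cold limits chemical elimination. A plateau approaching polygalacturonate's, per galacturonic acid, shows that esters limit the yield.
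3. Check all four substrates by size exclusion and measure their esterification, since labels can mislead.
4. Measure initial rates at 0.01 to 2 mg/mL with 0.1, 0.5 and 1 mM calcium. Compare Km and Vmax/Km, because methylation often shifts Km more than Vmax, so the ranking can change with concentration. If the 70% keeps its advantage over substrates of similar size, the preference is probably real, and product mass spectrometry will show how much methylation the enzyme accommodates.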